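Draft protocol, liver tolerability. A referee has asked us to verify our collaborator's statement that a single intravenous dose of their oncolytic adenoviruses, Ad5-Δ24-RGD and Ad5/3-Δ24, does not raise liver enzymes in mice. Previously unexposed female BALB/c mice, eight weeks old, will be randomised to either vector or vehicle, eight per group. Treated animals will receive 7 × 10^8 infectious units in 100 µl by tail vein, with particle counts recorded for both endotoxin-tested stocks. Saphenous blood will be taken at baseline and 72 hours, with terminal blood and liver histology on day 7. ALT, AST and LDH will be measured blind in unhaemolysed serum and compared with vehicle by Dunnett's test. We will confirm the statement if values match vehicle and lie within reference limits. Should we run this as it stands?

I am being asked to support a negative, so I need to consider how treated mice could match vehicle despite a real effect. Neutralising antibodies should not be blunting exposure in previously unexposed animals. The stocks may contain different numbers of particles per infectious unit, but those counts are recorded. Endotoxin and haemolysis could create differences unrelated to the vectors, and both are covered. Eight per group could miss a subtle shift, and a nonsignificant Dunnett's test does not prove equivalence, but together with reference limits it should reveal a substantial rise.

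Human adenoviruses replicate poorly in mice, which limits what I could say about patients, although the statement concerns only mice. It does make me think about timing, because I cannot count on continuing replication to sustain an injury. Treated animals receive a bolus of capsids that the liver largely captures within minutes. That can kill Kupffer cells and provoke inflammation within hours, independently of the later injury from viral gene expression and T cells, although results differ between labs on whether enzymes show a separate early rise. The 72-hour and day 7 samples suit those later phases, but nothing samples the first.

Would an early rise still show at 72 hours? AST and LDH typically clear from mouse blood with half-lives of hours, and a modest ALT rise can also subside within two days. Histology on day 7 could look normal after a brief insult. This dose may well cause no early rise, but the draft could give identical results whether it did or not, and the claim is that enzymes do not rise at all.

Earlier sampling costs little except blood. Assuming a 20 g mouse with about 1.4 ml, three 50 µl bleeds already take roughly 11%. The baseline is the sample I can best spare, since randomised vehicle controls bled on the same schedule provide the comparison and share any effect of handling.

I am confident that the gap matters to the claim, so I would not run the draft unchanged. I would replace the baseline bleed with small bleeds at about 6 and 24 hours in all groups, keeping 72 hours and day 7 as planned.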